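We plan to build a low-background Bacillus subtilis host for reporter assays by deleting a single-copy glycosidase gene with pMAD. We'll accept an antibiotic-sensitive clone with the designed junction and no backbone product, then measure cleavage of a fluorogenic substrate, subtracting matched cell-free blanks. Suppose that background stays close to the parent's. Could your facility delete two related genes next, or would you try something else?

Spontaneous substrate breakdown is the usual suspect, but your blanks account for it.

Before blaming other genes, we would ask how far the evidence for the first removal reaches. It covers a single location. When something is declared eliminated on that basis, any effect it still exerts from elsewhere tends to be assigned to a different cause.

Your related genes might indeed supply the activity. But an expressed copy of the original gene outside its native locus could look the same, and you would spend two more constructions on a host that still had background.

Some clones pick up a displaced copy of their target during pMAD deletion, including targets present only once in the parent. They can have a perfect junction and no vector. Little is known beyond that, including how the copies arise and whether they are expressed.

We would therefore begin with a PCR whose primers both sit inside the deleted sequence, and ideally run it before your first assay. Choose sites that the two related genes don't share. Send several independent, colony-purified candidates with the parent as a positive control, and we'll include a template-free reaction and check each DNA at an unrelated locus. Any clone that stays positive after restreaking and fresh extraction should be replaced. Move on to the related genes only if background persists in a clone with no internal product.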